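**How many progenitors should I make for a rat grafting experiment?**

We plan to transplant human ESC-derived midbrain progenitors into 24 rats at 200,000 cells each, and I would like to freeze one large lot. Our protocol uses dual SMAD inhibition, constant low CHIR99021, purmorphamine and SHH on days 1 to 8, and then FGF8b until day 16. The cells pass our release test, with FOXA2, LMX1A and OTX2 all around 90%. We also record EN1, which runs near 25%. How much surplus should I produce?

You need 4.8 million viable cells delivered. Divide that by your measured recovery through thawing and loading, so if you recover half, freeze at least 9.6 million. Before making the lot, though, look at what it would contain. At most a quarter of your cells co-express EN1 and LMX1A, which is about 50,000 per rat.

Your release test misses this because all three of its markers become common before midbrain specification is complete. One plausible cause is ending purmorphamine on day 8. Even in a culture full of FOXA2, continued treatment can lift the EN1 fraction considerably, and your release percentages would not register the difference. Growing more flasks would only reproduce the present mixture.

I would do the following before scaling up.

1. Run at least three small differentiations, each with 2 µM purmorphamine on days 1 to 8 in half the wells and days 1 to 16 in the rest. Keep the other factors, including SHH, unchanged, and collect everything on day 16.
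2. Score EN1/LMX1A double staining against total nuclei. Higher expression by qPCR does not necessarily mean more of the cells you want.
3. Use the duration that comes out ahead across runs without sacrificing FOXA2 or OTX2.
4. Afterward, test 7 µM CHIR from day 11, and examine harvest day separately. Extension alone may leave many cells negative.
5. Rule out anterior hindbrain, which also makes EN1, by showing OTX2 co-staining and low GBX2 and KROX20.
6. Mature an aliquot and confirm EN1 and FOXA2 in the TH-positive neurons.

Then add EN1/LMX1A co-expression to your release test, measure recovery under the chosen schedule, and size the lot.

The case for longer exposure rests on little data, which is why the pilot matters. It also has not itself been shown to improve grafts. To establish that, you would need to transplant cells from both schedules.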